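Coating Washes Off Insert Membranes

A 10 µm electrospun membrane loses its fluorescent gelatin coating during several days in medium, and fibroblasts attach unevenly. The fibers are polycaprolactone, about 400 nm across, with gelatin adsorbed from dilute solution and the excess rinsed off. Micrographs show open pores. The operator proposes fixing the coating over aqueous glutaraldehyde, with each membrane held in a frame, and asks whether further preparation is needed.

Proceed with ordinary vapor fixation in the frame. Humid glutaraldehyde vapor causes trouble when the fibers themselves are made of gelatin, which absorbs water, softens and can merge into a film. Such mats can be spun onto a thick polyvinylpyrrolidone layer that appears to take up the moisture and is later dissolved. Here the fibers are polycaprolactone, which holds its shape in humid air at room temperature, and the rinsed coating contains too little gelatin to fill the pores. A sacrificial layer would have nothing to protect.

Dry the freshly coated membranes and suspend them above the solution in a closed vessel inside a fume hood. Try a few exposure times on spare pieces. Do not heat the vessel, because polycaprolactone melts near 60 °C. Mount the membranes, quench leftover aldehyde with glycine, wash well and transfer to medium.

Adopt the briefest treatment that retains the coating throughout culture. Glutaraldehyde makes protein fluoresce, so read retention against a fixed, unlabeled coating, and confirm that the fibroblasts now attach evenly.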